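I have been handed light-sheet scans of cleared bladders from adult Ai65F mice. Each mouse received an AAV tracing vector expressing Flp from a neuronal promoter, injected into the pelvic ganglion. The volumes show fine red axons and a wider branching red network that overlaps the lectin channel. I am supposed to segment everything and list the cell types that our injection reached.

Before I count those vessels as targeted, I need to see an Ai65F bladder that never received Flp. This reporter can make tdTomato by itself in bladder, gut and tracheal vessels, and delivering Flp by injection does nothing to prevent that. For now I will mark them as probable background.

The evidence for this pattern is thin, so I will check uninjected mice with the same reporter copy number, clearing and laser settings. I will compare axons and vessels separately and credit the vector only with labeling that depends on it.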